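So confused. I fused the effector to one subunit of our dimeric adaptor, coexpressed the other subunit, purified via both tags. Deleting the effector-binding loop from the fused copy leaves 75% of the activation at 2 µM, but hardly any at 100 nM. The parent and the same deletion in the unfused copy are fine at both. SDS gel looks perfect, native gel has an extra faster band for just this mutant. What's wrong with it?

My best guess is that it comes apart after purification. The loop's contact with the effector may hold the assembly together, even from outside the dimer interface. Released unfused subunits can then form wild-type homodimers, which could activate the effector in trans at 2 µM but barely bind at 100 nM. They would be your faster native band, which SDS would hide.

The other good candidate is an intact dimer whose effector normally docks on its own subunit's loop. Without it, activation could depend on contacts between dimers, which need higher concentrations, and the extra band could be an undocked conformation.

Blot the native gel for both tags, as released homodimer carries only the unfused copy's. Check all three constructs in assay buffer at assay temperature, by mass photometry at 50 to 100 nM or gel filtration with light scattering near 2 µM. Look for free homodimer and larger assemblies.

Then delete both loops and titrate in free wild-type adaptor up to about 1 µM, with loop-deleted adaptor and adaptor-only controls. Rescue by wild type alone would make activation in trans plausible.

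If it is dissociating, pool only early, stoichiometric fractions from the second column, gel-filter cold and assay promptly, though it may separate again. You could also replace the loop with a short flexible linker or mutate just the effector contacts, then recheck stability.

Meanwhile, the 75% doesn't show that the loop is dispensable, and the loss at 100 nM could just reflect disassembly. Rely on the reciprocal mutant: if it stays intact, the fused copy's loop is sufficient.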